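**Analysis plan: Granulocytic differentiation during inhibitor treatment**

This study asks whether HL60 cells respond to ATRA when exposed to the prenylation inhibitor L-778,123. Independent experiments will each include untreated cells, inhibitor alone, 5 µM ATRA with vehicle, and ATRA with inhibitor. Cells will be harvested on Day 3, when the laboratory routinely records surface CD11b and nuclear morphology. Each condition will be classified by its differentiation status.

Classification will rest on ITGAM, ITGB2 and JAML mRNA, because continuous inhibitor suppresses both surface CD11b and lobulation in differentiating cells. RT-qPCR values will be normalized to a verified stable reference. Induction resembling the ATRA control, well above untreated and inhibitor-only levels, will indicate that differentiation proceeds. For confirmation, duplicate ATRA cultures will have both agents removed at 24 hours and be tested for surface markers and respiratory burst on Day 3. Persistently round nuclei will not count against differentiation. Declaring a block will require failed transcript induction in viable cells.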